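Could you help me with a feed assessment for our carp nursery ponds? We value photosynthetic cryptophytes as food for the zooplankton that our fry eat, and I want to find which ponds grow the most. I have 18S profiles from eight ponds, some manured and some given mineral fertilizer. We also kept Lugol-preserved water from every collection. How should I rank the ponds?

The usual approach sums cryptophyte reads after excluding CRY1 and Goniomonas, but many cells lacking chloroplasts may remain, apparently classified as photosynthetic genera. A pond rich in heterotrophs could wrongly come first.

Base your ranking on the preserved water. Settle a known volume, then count and measure only cryptophytes with visible chloroplasts. Multiply cells per milliliter by mean cell volume for each taxon, and sum these biovolumes. The evidence is limited and may not extend to fishponds, so compare the two rankings, but let the cell counts decide.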